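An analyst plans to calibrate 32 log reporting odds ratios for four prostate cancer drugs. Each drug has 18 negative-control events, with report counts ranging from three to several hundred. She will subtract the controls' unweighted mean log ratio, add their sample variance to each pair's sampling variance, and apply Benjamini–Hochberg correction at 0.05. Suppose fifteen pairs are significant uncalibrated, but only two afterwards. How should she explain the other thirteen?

The tempting explanation is that the thirteen were reporting bias, so I want to check what each step does besides removing bias. Adding the controls' sample variance is meant to represent systematic error. However, their observed spread also contains their own counting noise. A log ratio based on three reports has a sampling variance of about 0.33, compared with about 0.003 for three hundred. She is passing the noise of her sparsest controls to every pair, however well measured.

As a rough illustration, suppose the true systematic standard deviation is 0.2 and the controls' average sampling variance is 0.1. She would add 0.14 where 0.04 was warranted. A pair with 100 reports would get a standard error of 0.39 instead of 0.22. With only two discoveries among 32, Benjamini–Hochberg requires a z of about 3, so that pair would need a ratio about 3.2 times the control level instead of 1.9. That could easily erase real signals. The inflation would be minor only if true systematic variation greatly exceeded the counting noise.

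The unweighted mean has a related side effect, because a three-report control moves the centre as much as a precise one. Its error could be roughly 0.1 on the log scale, shifting all of a drug's pairs together. I would also check whether the original fifteen had multiplicity correction, since adding it could remove borderline pairs by itself.

She should describe the thirteen as not significant under a probably overconservative calibration, without calling them artefacts. I would refit each drug's null by maximum likelihood, giving each control its own sampling variance plus a shared systematic variance, or use a count model for the sparse controls. She should carry forward only that systematic variance and the uncertainty in the fitted null, then reapply the correction. Some pairs may well return, though only the refit can say how many. Those that still fail are indistinguishable from background bias, which does not establish that the drug has no effect.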